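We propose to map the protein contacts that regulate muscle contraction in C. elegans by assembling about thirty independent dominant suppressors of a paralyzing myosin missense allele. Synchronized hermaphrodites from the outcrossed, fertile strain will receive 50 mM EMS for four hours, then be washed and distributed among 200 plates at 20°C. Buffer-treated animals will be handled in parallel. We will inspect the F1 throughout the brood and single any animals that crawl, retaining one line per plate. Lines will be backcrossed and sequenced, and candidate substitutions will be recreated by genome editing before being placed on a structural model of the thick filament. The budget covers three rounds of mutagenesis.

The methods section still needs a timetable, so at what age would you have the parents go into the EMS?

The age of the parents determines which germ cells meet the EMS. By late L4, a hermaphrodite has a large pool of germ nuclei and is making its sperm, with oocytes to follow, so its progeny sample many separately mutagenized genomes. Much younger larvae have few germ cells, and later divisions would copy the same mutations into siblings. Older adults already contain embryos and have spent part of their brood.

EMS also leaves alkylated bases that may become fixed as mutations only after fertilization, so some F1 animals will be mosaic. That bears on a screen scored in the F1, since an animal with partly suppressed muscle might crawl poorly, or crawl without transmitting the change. Can the age at treatment move that fixation back into the parent? Cells already becoming sperm at late L4 have no DNA replication left before fertilization, so their lesions can only become mutations in the offspring. In a young larva, the germ cells still have many divisions ahead, each giving a damaged base another chance to mispair. The resulting F1 should usually carry the change in every cell, including both muscle and germline.

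The price is a smaller pool of exposed cells and some siblings with the same suppressor. Parents are plentiful, though, and retaining one line from each positive plate protects independence. I would accept that price, since late treatment risks spending the three rounds on crawlers that never found a line.

The timetable should put the parents into EMS as L2 larvae, roughly 16 to 24 hours after arrested L1s are fed at 20°C. The applicants should adjust that hour to the mutant's observed first molt, and record what fraction of fertile crawlers transmit suppression in the first round.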